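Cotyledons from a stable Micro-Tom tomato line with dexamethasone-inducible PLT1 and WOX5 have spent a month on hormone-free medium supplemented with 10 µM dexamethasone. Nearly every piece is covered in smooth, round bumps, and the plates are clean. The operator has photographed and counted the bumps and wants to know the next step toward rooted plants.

Such carpets form when inducer reaches the whole explant, and they stop at the globular stage. Restart with local delivery, which gives fewer embryos, but ones capable of becoming plants. Set 10 µl drops of sterile 1.6% alginate in 1% calcium chloride. Equilibrate them in liquid culture medium for over an hour, then in medium with 10 µM dexamethasone. Place one atop each fresh cotyledon on plates lacking hormones and dexamethasone. Grow cotyledonary embryos on without inducer. Evidence is qualitative, so compare rooted plants per explant with your current treatment.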